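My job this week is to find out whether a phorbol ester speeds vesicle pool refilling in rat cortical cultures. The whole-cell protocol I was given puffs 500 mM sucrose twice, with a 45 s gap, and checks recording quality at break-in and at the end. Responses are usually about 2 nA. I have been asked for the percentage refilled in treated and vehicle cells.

I cannot read that percentage straight from the charge ratio. The first puff may raise access resistance, which would shrink the second response, and our checks could miss a reversible rise. Roughly twofold is my tentative expectation until I measure it.

Just before each puff, I will hyperpolarize by 5 mV and calculate resistance as step size over peak capacitive current. I will present the ratios only as treated relative to vehicle, after confirming similar resistance changes and amplitudes. If the drug enlarges the currents, it enlarges the artifact too.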